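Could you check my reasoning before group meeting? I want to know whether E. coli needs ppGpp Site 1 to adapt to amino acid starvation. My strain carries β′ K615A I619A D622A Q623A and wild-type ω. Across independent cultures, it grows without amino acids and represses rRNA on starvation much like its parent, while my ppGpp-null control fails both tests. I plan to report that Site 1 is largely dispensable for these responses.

Go ahead with that conclusion. A weak phenotype can mislead when an allele mainly removes phosphate contacts and leaves guanine recognition in place, as the traditional Site 1 allele does. Your I619A, D622A and Q623A substitutions already remove guanine packing and recognition, so that concern does not apply. Plot growth and rRNA repression for all three strains, showing the variation among cultures. Your null control demonstrates that both assays can reveal a defect, and your reading fits the established role of Site 2 in starvation responses.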